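A hasty reader, seeing a protein dissolve in warm detergent from both normal and mutant cells, might conclude that it grips their membrane rafts equally well. But warmth releases even tightly held protein, just as cold spares loosely held protein. Around 20°C, a weakened grip can give way while a normal one holds.

Any condition severe enough to overcome every sample erases the differences between them. We ask users to bear this in mind for projects like the following.

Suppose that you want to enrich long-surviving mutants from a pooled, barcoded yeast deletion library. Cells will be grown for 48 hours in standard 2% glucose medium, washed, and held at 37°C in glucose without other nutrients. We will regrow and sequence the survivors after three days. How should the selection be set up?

A selection invites severity, but too much removes resistant and ordinary cells alike. Sugar here acts as heat does in the extraction. Carry the customary 2% into the selection, and protective deletions such as those of YCA1 or NUC1 may go unenriched, possibly because death bypasses their pathways.

Killing reaches its maximum, about four logs, near 10 mM. Raising glucose to 2% (110 mM) adds no killing of wild type but can erase nearly three logs of protection. Titrate the library's parent at your intended density, and select at the lowest dose on the plateau. Submit a matching 110 mM pool, and compare the two before excluding any gene.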